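Brightness tables exist to help microscopists choose fluorescent proteins and decide how strongly to light them. Values from purified samples suggest turning the laser down when replacing mNeonGreen with a StayGold monomer. Inside young zebrafish embryos the advantage disappears, and nobody knows why. The pictures come out too dark.

Correction factors have a similar job in enzyme assays, turning glow into quantity. One kind of RNA probe glows faintly in solution until it is cut. In a gel, even uncut probe can shine, probably because its light-suppressing tag is altered. Applying the solution's factor makes the enzyme seem less active than it is.

Both calculations quietly treat an unfamiliar case as a copy of the familiar one.

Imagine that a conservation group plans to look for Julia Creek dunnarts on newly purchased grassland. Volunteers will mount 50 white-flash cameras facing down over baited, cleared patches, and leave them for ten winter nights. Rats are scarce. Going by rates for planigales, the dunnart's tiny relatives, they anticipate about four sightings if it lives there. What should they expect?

Those four sightings are another imported figure. Like the purified protein and the probe in solution, the planigale is the familiar case, and the forecast gives its habits to the dunnart. Should the dunnart be more camera-shy, the group could conclude that it had bought the wrong land.

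They may well get planigales and no dunnarts, even with dunnarts in residence. This setup can detect the species about a tenth as often per night as box traps, possibly because it dislikes the flash or clearing. Their survey would then come up blank about three times in four, against less than once in ten for equal box-trapping effort.

Other researchers' results are mixed, so the group should try both methods in turn at a known dunnart site and calculate its odds from those detections alone. If the camera odds are poor, it should label a blank inconclusive and arrange a week with 100 box traps.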